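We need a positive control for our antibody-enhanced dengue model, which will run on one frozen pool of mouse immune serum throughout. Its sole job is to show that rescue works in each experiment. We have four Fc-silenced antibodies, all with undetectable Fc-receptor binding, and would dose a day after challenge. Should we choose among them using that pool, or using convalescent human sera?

Residual Fc activity is the obvious concern, but your binding data cover that.

More interesting is that you are picking a winner against a single opponent. Where success depends on competition, changing the opponent can change the winner. That is probably why a dengue antibody can fail against mouse serum yet protect against human serum, and why discarding potential treatments on mouse serum alone is unwise.

To mislead you, however, the pool would have to be standing in for something else. Your control only has to work against the pool itself. A rejected antibody might well protect against human serum, and would still be useless for this job.

Use the mouse pool. Compare all four with a nonbinding Fc-silenced antibody on your normal schedule, and keep the one that protects most consistently.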